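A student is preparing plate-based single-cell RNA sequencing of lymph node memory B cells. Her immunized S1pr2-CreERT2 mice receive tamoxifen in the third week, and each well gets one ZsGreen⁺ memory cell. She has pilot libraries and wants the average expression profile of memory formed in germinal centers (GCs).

Activated cells that bypass GCs acquire this label too, even late. Each gene's measured mean is therefore fA + (1 − f)B, where A is expression in GC-derived cells, B is expression in the others, and f may be only one-half.

Recovering A requires raising f without bias. Antigen probes can lower f, and selecting switched cells removes real GC progeny. Instead, breed in Tet-off H2B-mCherry, begin doxycycline three days ahead of tamoxifen, and sequence green memory cells whose red signal has been diluted by division to GC levels.

This proxy has mixed support across laboratories, so check those cells for elevated CD80 and PD-L2.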